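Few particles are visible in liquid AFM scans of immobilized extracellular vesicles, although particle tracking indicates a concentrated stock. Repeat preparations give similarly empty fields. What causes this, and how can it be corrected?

Most likely the vesicles are not attaching firmly enough to survive rinsing and scanning. Particle tracking counts what is in suspension, whereas AFM sees only what stays on the surface. The causes worth checking, in order, are these:

1. The surface binds poorly. Vesicles and bare mica are both negatively charged. Coat freshly cleaved mica with 0.01% poly-L-lysine for 15 to 30 minutes and rinse thoroughly, since free polymer aggregates vesicles. For covalent anchoring, follow with 0.2% glutaraldehyde for 30 minutes, rinse, and use amine-free buffer. Adsorb for 30 to 60 minutes in a humid chamber, then exchange buffer gently without exposing the surface to air.
2. The tip sweeps them away. Streaks and half particles are typical signs. Use a cantilever near 0.1 N/m in force-controlled or gentle tapping mode, aiming for about 100 pN and 0.5 to 1 lines per second.
3. Free protein occupies the surface first. Albumin diffuses much faster than vesicles and blocks binding. Clean the sample by size exclusion chromatography and omit BSA and detergent.
4. Too few vesicles arrive. Tracking also counts lipoproteins and aggregates, and even a true 10^10 vesicles/mL delivers only about one per square micrometer in half an hour. Load 10^10 to 10^11/mL and survey 10 µm fields.
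5. The vesicles rupture. Flat patches about 4 to 6 nm high indicate excessive adhesion, so dilute the coating tenfold. EDC/NHS coupling to carboxyl/methyl thiols on gold can also leave few, mostly small particles, possibly because hydrophobic contact ruptures the larger ones. If that is your surface, try the same stock on poly-L-lysine/glutaraldehyde mica and compare counts and sizes.

The quickest check is to scan a small area repeatedly, then zoom out at minimal force. A cleared square with debris at its edges means sweeping. If the whole field is empty, deposit anionic 100 nm liposomes on an identical surface. Their absence implicates the coating or imaging, while good coverage points to your sample's purity or concentration. Keep the height scale near 10 nm when looking for patches, and include a buffer blank.

If adsorption still fails, capture the vesicles with antibodies against CD9, CD63 or CD81, accepting that this selects a subpopulation. Negative-stain TEM will show whether the stock contains enough vesicles to justify that effort.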